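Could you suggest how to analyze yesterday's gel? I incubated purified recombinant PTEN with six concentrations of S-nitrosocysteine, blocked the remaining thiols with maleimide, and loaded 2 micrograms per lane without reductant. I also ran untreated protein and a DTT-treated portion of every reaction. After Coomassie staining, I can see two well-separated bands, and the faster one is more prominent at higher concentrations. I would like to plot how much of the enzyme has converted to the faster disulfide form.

The standard calculation divides the oxidized band by the sum of both bands, and its weakness is that it assumes both forms are equally visible. On immunoblots, S-nitrosocysteine can break that assumption by producing a form of PTEN that a monoclonal antibody recognizes poorly, probably because its epitope is masked. The answer then comes out too low.

You detected your protein with Coomassie, however. The dye needs no epitope and stains reduced and disulfide PTEN essentially alike, so go ahead with the standard calculation.

1. Destain until the background is even, and scan the gel at settings that keep all bands within the linear range. A dilution series of your protein will establish that range if you do not already know it.
2. Generate a profile of each lane, subtract the baseline consistently, and integrate the two peaks.
3. Compute **percent in the disulfide band = 100 × fast peak/(fast peak + slow peak)**. You need no loading control, since a pipetting error changes both peaks by the same factor.
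4. Include the untreated protein as your zero-concentration point. Purified PTEN can oxidize during storage, so its value may be above zero.
5. Look at the DTT lanes. The fast band should have moved back to the slow position, which distinguishes a reversible oxidation product from a proteolytic fragment.
6. Graph the percentages against S-nitrosocysteine concentration, and repeat with independently prepared reactions to estimate variability.

Label the axis as the fraction in the faster disulfide form, since that is what the gel separates. It cannot identify the cysteines involved or reveal S-nitrosation that leaves migration unchanged. For the conversion you asked about, the two peak areas are sufficient.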